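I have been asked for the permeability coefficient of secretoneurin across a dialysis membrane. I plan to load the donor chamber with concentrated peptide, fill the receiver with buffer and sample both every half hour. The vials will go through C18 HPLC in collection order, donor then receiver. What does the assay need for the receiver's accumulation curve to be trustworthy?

Each dilute receiver would follow a concentrated donor, so leftover peptide could distort my slope and coefficient. Carry-over is reported for an acidic peptide of secretoneurin's length, especially when protamine is scarce, even with gradients reaching 98% acetonitrile. I therefore can't trust stronger elution alone.

If blanks reveal peptide, I can try 75 µg/mL protamine in all standards and samples from both chambers, then recheck. That recipe is workable, though I have no evidence that it beats other fixes. I'll run receivers first and put blanks after every donor and high standard.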